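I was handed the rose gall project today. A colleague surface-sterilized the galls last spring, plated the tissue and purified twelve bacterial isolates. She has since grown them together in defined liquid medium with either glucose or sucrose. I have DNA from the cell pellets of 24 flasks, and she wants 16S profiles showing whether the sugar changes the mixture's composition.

I should first establish what went into the extraction tubes, because that decides the library protocol. These were pellets of purified bacteria grown in defined medium, so they contain no rose tissue.

Had she extracted the galls directly, chloroplast and mitochondrial genes could have swamped the bacterial signal. I would then have sequenced a pilot with 799F/1193R and size selection, since that works unevenly across labs and needs checking in each tissue. Persistent host reads would have called for rose-matched blocking oligos with 3′ C3 spacers in the first PCR. Here those oligos would have nothing to block.

I'll therefore use our usual 16S primers, after confirming that the region distinguishes her twelve isolates. All flasks get the same protocol, and I'll include a blank. When the reads arrive, routine classification will show whether they belong to the expected strains, and rarefaction curves will show whether the depth is adequate. Then I'll compare glucose with sucrose at equal depth using weighted UniFrac and PERMANOVA.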